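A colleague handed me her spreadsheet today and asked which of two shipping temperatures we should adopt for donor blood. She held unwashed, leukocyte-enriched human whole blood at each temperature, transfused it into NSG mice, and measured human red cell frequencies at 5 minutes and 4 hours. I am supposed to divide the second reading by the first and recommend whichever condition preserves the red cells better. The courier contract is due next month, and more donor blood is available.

What catches my eye is that the blood went in unwashed and full of leukocytes, with a denominator taken at 5 minutes. By then a sizeable share of the human cells will have left the circulation. With this material they seem to return over 2–4 hours, so I expect quotients above one.

A larger quotient could therefore mean a deeper early trough or a stronger return, with no advantage in red cell quality. I could pick the worse temperature. Two readings without a tracer cannot separate these possibilities, so I will ask for a repeat.

1. I will hold the blood at each temperature as before, then prepare leukoreduced packed red cells from both in the same way. Removing the rebound matters more than anything else here.
2. I will use about one billion cells in 200 µl per mouse and match the animals by weight. Clearance seems to saturate, so unequal doses could pass for unequal quality.
3. Each dose will get about 20 µl of washed fluorescent mouse red cells. I will make sure the red cells themselves glow and record the human-to-tracer ratio before injecting.
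4. I will take every baseline at 3 minutes, with further samples at 1, 2, 4, 8 and 24 hours.
5. Dividing each sample's ratio by the injected ratio will give recovery. I will list it next to the raw and normalized values and watch for tracer drift.
6. Diamide-damaged cells will be my positive control, and they should disappear faster from about 4 hours.
7. I will trust a fitted half-life only if it matches where the points pass 50%.

I will recommend the temperature with consistently better recovery, if either has it. Since the rebound explanation is inferred from little evidence, I can check it by sampling a few whole-blood recipients closely from 1 minute.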